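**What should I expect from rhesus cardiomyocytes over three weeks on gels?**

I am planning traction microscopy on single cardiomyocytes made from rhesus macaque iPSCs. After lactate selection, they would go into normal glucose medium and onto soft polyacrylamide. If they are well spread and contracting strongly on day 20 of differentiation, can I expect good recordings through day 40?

**Best answer:** People usually approve a medium from an early check, but that misses any later reversal. Single, lactate-purified human iPSC cardiomyocytes on hydrogels can grow larger and stronger back in glucose, then weaken and drop out sooner than in glucose-free lactate. Results are mixed between labs, and for macaque cells this is only a risk to check. Split a batch between those two media and track force and measurable numbers to day 40, starting with about 100 cells each. Skip the glucose step only if lactate preserves both better and another batch confirms it.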